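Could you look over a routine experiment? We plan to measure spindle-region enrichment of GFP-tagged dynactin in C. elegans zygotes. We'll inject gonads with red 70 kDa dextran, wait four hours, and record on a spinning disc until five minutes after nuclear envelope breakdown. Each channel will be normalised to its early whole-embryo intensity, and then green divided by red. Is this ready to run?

Your last step makes one added substance the sole definition of "nothing happening". If such a standard shares the behaviour you are after, less of that behaviour remains to be seen. In Chlamydia-infected cultures, for instance, just replacing the medium lowers certain histone marks, possibly by restoring enzyme cofactors, so a refed control leaves a drug less to reduce.

Your active ingredient is the dextran. It concentrates in the spindle region once the envelope opens, by an unknown mechanism. If it rose 1.5-fold, an equal rise in dynactin would come out as one, and you would report passive entry.

So change the polymer before you start. Changing the size is unlikely to help, as large and small dextrans concentrate almost together. Polyethylene glycol (PEG) doesn't concentrate, although the evidence is slim. Pilot nonreactive rhodamine-PEG at an estimated 20–40 kDa, keeping your four-hour wait. Its spindle-to-cytoplasm ratio should begin low and finish near one. If it does, divide by PEG from the plateau onward and report both curves. If it clearly overshoots, try another dye or polymer.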